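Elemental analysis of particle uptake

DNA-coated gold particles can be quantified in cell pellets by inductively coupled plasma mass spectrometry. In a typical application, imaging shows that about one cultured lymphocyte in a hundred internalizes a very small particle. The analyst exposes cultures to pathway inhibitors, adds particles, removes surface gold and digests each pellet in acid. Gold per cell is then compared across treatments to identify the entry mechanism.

Acid digestion erases the distinction between gold that was endocytosed and gold that crossed an injured membrane. Since inhibitors can injure the whole population but block only its active hundredth, damage can cancel a real decrease or produce a manyfold rise.

Qualify each treatment before measuring pellets. Using fluorescent particles and confocal microscopy on surface-stripped cells, determine the active fraction, f. Run a dose series with impermeant dye present during particle exposure to obtain the newly permeable fraction, d. Estimate k as particle brightness in permeable cells relative to active ones. Leakage contributes roughly kd/f times the control signal. Thus, with k = 1, damaging 3% of cells adds three times the entire control value.

Keep this term well below the reduction of interest, or else sort intact cells or replace the drug. Requalify doses for each cell type, and require repeatable reductions from independent inhibitors before naming a mechanism.

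This reasoning extends sparse evidence from free DNA, and particles may leak less readily. Check whether dye-positive cells actually contain them.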